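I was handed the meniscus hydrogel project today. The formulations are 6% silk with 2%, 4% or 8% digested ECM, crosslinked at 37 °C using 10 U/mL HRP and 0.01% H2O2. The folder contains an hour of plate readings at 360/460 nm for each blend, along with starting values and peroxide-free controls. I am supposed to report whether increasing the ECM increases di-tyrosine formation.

ECM has fluorescence of its own, and some can disappear once HRP and peroxide are both present. I should expect around ten minutes of decline, steeper losses with more peroxide, and no obvious warning in the blends, where silk could swamp it. My starting values predate that loss, and my controls never undergo it.

So I need another plate, with silk, the blends and all three ECM concentrations by themselves, each receiving both reagents. I'll read around the addition and then every two minutes. The timing is known from only one ECM source, so I'll locate each averaged ECM minimum, tmin, myself.

From there onward, my ECM curve is E(t) = F(t) − F(tmin). I'll log D = F(0) − F(tmin) separately. Silk and blends keep their starting values as zero, giving S(t) and B(t), and I'll plot B against S + E. I can't call B − E the silk contribution, since mixing may change either component. If adding D to the plateaus reorders my blends, I'll report that ranking as unresolved.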